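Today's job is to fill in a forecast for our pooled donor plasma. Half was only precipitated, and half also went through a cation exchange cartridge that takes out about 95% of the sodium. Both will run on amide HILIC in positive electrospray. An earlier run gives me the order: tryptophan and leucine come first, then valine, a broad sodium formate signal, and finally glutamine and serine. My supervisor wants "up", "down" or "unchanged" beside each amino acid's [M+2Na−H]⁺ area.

I nearly wrote "down" throughout, but area follows recovery × ionization efficiency × adduct fraction. Behind the sodium peak, suppression probably limits the signal more than sodium supply does. Cleanup restores efficiency while leaving enough sodium to make adducts. I will therefore put "up" for glutamine and serine, "down" for the early, less polar tryptophan and leucine, and a tentative "unchanged" for valine. This pattern rests on little evidence, so I will confirm the band's position at m/z 226.95 and compare absolute adduct areas between the two halves.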